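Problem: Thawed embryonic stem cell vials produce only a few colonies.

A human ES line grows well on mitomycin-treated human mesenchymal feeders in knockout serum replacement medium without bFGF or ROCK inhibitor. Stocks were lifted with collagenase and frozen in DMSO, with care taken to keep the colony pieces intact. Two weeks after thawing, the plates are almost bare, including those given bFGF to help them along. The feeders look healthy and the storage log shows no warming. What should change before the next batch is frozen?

Likely causes: Both precautions can work against you. The advice to preserve clumps depends on the culture system, and on human mesenchymal feeders without bFGF, Accutase single cells tend to return more colonies per vial. Plausibly, they provide many more starting points and absorb DMSO more evenly. Added bFGF also depresses single-cell recovery here, increasingly so at higher doses.

Remedy:

1. Use cultures that have grown on these feeders without added bFGF for several passages.
2. Wash with PBS and apply 1 ml of Accutase to each well of the six-well plate. Leave at 37°C until the colonies come apart easily. Try nine minutes initially, although this timing has not been optimized for freezing.
3. Pipette gently into single cells and add about 4 ml of medium.
4. Strain out aggregates, count the cells and centrifuge for five minutes at about 200 × g.
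5. Freeze each well in one vial, following your existing DMSO protocol.
6. Thaw onto fresh mesenchymal feeders. Omit bFGF for the whole recovery, since leaving it out for just two days only partly helps. This procedure uses no ROCK inhibitor.

Confirming the fix: The evidence is slim and the size of the improvement is uncertain. Freeze sister wells the old and new ways, and thaw each into three wells. Around day 12, score alkaline phosphatase-positive colonies that look undifferentiated. Divide the mean by the share of the original well that each recovery well received. If each received one twelfth, multiply the mean by twelve.

Cautions: Verify karyotype and pluripotency markers in the recovered cells, because single-cell handling can favor abnormal clones and long-term quality is not established. Do not extend this remedy untested to feeder-free plates or to mouse feeders, where bFGF is needed to prevent differentiation.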